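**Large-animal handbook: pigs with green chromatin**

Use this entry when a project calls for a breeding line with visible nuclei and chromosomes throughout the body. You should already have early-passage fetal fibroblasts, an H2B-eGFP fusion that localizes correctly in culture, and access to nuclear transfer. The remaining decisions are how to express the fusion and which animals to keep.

Most people would reach for CAG and pick the brightest colony. Avoid this, because apparently normal piglets can become lame, tremulous and ataxic at three to five months. Excess fusion protein is suspected, although other construct differences have not been excluded.

1. Direct Cas9 to the ACTB 3′ untranslated region, retaining the coding sequence, stop codon and polyadenylation signal, so that actin is still made.
2. Provide a circular IRES-porcine H2B-eGFP donor with arms of about 1 kb. Exclude promoters, drug markers, additional polyadenylation signals and the intact guide target. Native transcription gives ample signal at around half of CAG's brightness.
3. Sort near day four and grow single-cell colonies, because only about 2% of cells fluoresce.
4. Verify both junctions and a wild-type allele using primers outside the arms, because homozygote health is unknown.
5. Clone evenly labeled heterozygotes, since extra brightness is unnecessary.
6. Compare GFP with DAPI in frozen tissue, because paraffin processing destroys fluorescence.
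7. Delay herd expansion until founders and offspring walk normally well beyond five months, because newborn examinations miss this disease.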